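When you compare causal networks learned from datasets of unequal size, you might expect downsampling the larger one to help, especially by removing edges that only look unique to it. Yet for finding edges unique to the larger dataset, bootstrapping both at full size ties or beats size matching on the area under the ROC curve (AUROC). Matching ties or wins in the other direction.

So, for edges unique to the larger dataset, bootstrap both at full size. Rank edges by how often they appear in the larger dataset's resampled graphs minus how often they appear in the smaller's. Precision can still be low, and weak shared edges that the smaller dataset misses can score highly.

For edges unique to the smaller dataset, bootstrap it, repeatedly subsample the larger to the same size without replacement, and reverse the subtraction. Here the usual matching is right for AUROC, although precision-recall performance and cross entropy are sometimes worse.

Subsampling lowers edge frequencies in the larger dataset. The likely reason for the asymmetry is that this costs more signal than it removes bias for that dataset's unique edges, whereas in the other direction it only shrinks the frequency you subtract. Sampling with versus without replacement could also contribute.

Comparing just one fitted graph per dataset almost always does worse than the better resampling scheme on these metrics, though they favor graded scores. The smaller sample's size also matters more than the total. Enlarging it helps on linear Gaussian data, but on real data it often lowers bootstrap AUROC for edges unique to the larger dataset.

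The direction rule holds at size ratios up to ten, for sparse linear Gaussian networks of about 100 variables with the PC or FGES algorithms, and for biomedical data with FGES, judged on artificially introduced differences against estimated graphs. For edges unique to the smaller dataset, matching improves AUROC on such biomedical data. On Gaussian data it mostly ties, with gains largely confined to oriented edges from PC. The rule isn't established for distinct real populations, hidden confounding or differences only in edge strength.

To check your case, split your larger dataset into two parts at your size ratio and permute a few different variables in each. Score both schemes in both directions against graphs fitted to the correspondingly permuted full data. Then compare the schemes on simulations resembling your data at your actual sample sizes. If bootstrapping wins for the larger dataset's edges and matching for the smaller's on your chosen metric, keep the direction rule. If one scheme wins or ties both ways, use it alone.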